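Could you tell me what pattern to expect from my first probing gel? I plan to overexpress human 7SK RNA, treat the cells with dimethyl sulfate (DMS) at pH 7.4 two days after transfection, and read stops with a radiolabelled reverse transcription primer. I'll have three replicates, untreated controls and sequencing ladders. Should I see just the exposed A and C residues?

Mostly, but your forecast applies rules for the four standard bases to a molecule made by a cell. Cells modify some residues without changing how they are sequenced, and those residues need not follow the rules.

Your ladder will show pseudouridine as U, yet it appears to react with DMS more readily than uridine does. You may therefore see a few clear U bands, and perhaps some at G. Dismissing the U bands could lose modification sites, while calling them strange folds could overstate your evidence. I can't predict how many you'll get, since findings differ between labs.

Keep any that repeatedly exceed the controls in your profile, though outside the folding restraints, and check them by mapping with the carbodiimide CMCT. Use about 30 micrograms of RNA unexposed to DMS, reverse ordinary G and U adducts at pH 10.4 for four hours at 37 °C, and include a lane without CMCT. Sites positive in both assays are probably accessible pseudouridines, and those positive only with CMCT are probably shielded ones. Consider an unusual environment for those positive only with DMS.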